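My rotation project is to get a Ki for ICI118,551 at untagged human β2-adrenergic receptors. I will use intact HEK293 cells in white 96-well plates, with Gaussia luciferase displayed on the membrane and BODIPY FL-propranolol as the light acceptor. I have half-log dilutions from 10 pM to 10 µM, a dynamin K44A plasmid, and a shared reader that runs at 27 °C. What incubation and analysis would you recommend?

Most people would cotransfect the K44A, assume that receptor numbers are now fixed, and leave the plate at room temperature for two hours. With your ligands, expect that to produce a hump: dilute ICI118,551 pushes BRET above the tracer-only value before higher concentrations displace the tracer. A sigmoid fitted through it gives an unreliable IC50.

K44A inhibits endocytosis but leaves the route to the surface open, and additional surface receptors mean additional signal. This inverse agonist may draw more receptors out, although that mechanism has not been tested. The practical remedy is to do the whole incubation on ice.

Start by transfecting about 20 parts receptor plasmid to 1 part luciferase and 5 parts K44A. Good expression matters, since the entire tracer response is only around 0.01–0.03 BRET units. Combine the cells with 300 nM tracer and your dilutions in HEPES-buffered saline. Include controls with tracer omitted, competitor omitted, and competitor at saturation. Then leave the plate on ice for two hours.

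Carry it to the reader cold, skip any wash, and add native coelenterazine to 5 µM. Your 27 °C instrument is fine if you read straight away. For each well, calculate R as emission at 530 nm divided by emission at 480 nm. The percentage signal is 100 × (R − R without tracer)/(R with tracer only − R without tracer).

Examine the dilute end before fitting, keeping every point and leaving the top unconstrained. A repeatable rise even on ice calls for an optical interference control using cells without the receptor plasmid. If the decline is monotonic, fit one site and expect an IC50 of roughly 10 nM.

Finally, use Ki = IC50/(1 + 300 nM/Kd), measuring Kd on ice too, because cooling can shift affinity. Binding is also slower, so check that a longer incubation gives the same IC50. Quote the temperature with your Ki.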